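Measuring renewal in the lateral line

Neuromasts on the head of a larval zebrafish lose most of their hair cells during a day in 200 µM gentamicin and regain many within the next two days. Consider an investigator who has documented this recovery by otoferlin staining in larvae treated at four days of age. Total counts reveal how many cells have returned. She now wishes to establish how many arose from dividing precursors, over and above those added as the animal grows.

The decisive choice is when to supply the DNA label. It seems natural to add EdU once the antibiotic is gone, but the tissue probably starts responding with the first cell deaths. Proliferation crests some 12 to 21 hours after acute injury, well inside a day-long treatment. A precursor that has completed its last S phase takes up no EdU, so a late pulse can conceal a severalfold increase.

Accordingly, incubate larvae in gentamicin and 500 µM EdU simultaneously for 24 hours, with siblings in EdU alone. Fix a sample of both groups at washout, and chase the others in plain medium for 48 hours. Stain for nuclei, otoferlin and EdU, score double-positive cells in confocal stacks of matched neuromasts, and calculate one mean per animal. The excess over controls measures the proliferative response, while the rise in total hair cells since washout confirms regeneration independently.

The case against late pulses is qualitative and does not establish that division ends at washout. Comparing early, late and continuous pulses will test it under local conditions.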